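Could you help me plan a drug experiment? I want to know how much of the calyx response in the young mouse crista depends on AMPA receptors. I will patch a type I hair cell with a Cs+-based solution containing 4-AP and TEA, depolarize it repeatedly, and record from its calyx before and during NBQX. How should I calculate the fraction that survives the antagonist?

You could end up calling an artifact NBQX-resistant transmission. In some crista pairs, a hair cell pipette keeps evoking realistic calyx currents after losing its seal, and Cs+ is not known to prevent this.

Before and after each run, step that pipette ±10 mV around −100 mV with leak subtraction and whole-cell cancellation off. Require a seal over 100 MΩ and membrane capacity transients. You would normally also need voltage-gated currents, but your blockers remove most of them. Divide the NBQX response by baseline only where the electrode passes throughout both periods.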